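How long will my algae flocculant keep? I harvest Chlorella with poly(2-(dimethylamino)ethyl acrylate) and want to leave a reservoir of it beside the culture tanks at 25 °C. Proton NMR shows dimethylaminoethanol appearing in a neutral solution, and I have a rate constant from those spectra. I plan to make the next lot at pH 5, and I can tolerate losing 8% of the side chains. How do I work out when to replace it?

Most people would divide the neutral rate by ten for each pH unit. That would promise far too long a life, because this polymer's hydrolysis does not track bulk hydroxide. Two units of acidification buy roughly tenfold protection, rather than a hundredfold. Neighbouring amino groups may be responsible, although that is unproven. Loss is also fastest at the start, so expect days.

Measure it at pH 5 and 25 °C in your actual formulation. Use phosphate or citrate–phosphate and keep checking the pH, since the polymer can overwhelm a weak buffer. Record the released fraction x immediately, several times on the first day, and daily for at least a week. Plot −ln(1 − x) against time, then fit an early slope k1 and a later slope k2, which should meet at a time t1 near one day.

Your budget B is −ln(0.92) = 0.083, less any starting hydrolysis. If B ≤ k1·t1, replace the solution after B/k1. Otherwise, replace it after t1 + (B − k1·t1)/k2. Use upper confidence bounds on both rates, and confirm with a separate lot aged to expiry.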